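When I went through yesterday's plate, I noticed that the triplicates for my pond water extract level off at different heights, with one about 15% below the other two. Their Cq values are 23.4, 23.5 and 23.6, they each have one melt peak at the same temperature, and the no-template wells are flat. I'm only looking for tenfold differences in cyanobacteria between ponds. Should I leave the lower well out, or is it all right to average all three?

Average all three. Cq values of 23.4, 23.5 and 23.6 are tight replicates, and the matching single melt peaks and flat no-template wells give you no reason to exclude one.

A 15% difference in plateau height is ordinary. The final fluorescence depends on small differences in well volume, optics, sealing and how the reaction runs out of steam, so it says little about the starting amount. Cq is measured earlier, during exponential amplification, where your wells agree.

Your whole spread of 0.2 cycles corresponds to about a 1.15-fold difference in template, whereas the tenfold differences you want are about 3.3 cycles. Use the mean Cq of 23.5 and go ahead with the comparison, allowing for any differences in the volume of water filtered or extract dilution between ponds.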